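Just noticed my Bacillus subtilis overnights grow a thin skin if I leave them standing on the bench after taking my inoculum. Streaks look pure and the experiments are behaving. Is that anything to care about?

No, that's normal. The skin is a pellicle, the floating biofilm that B. subtilis forms when a culture stands still and cells gather at the surface for oxygen. It appears after you've taken your inoculum, and your streaks are pure, so carry on as you are.

Just keep inoculating from freshly shaken overnights, since one that has stood will be clumpy and may be sporulating, which makes OD readings and lag times less reliable.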